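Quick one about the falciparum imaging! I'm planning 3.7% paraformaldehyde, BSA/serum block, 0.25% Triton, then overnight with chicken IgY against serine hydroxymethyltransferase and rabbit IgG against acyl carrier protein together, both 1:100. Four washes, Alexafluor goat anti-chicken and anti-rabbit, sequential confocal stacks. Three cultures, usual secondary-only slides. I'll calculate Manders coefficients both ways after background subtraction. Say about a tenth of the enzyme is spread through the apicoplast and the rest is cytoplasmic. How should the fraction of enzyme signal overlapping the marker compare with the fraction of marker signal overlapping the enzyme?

Each Manders coefficient asks what share of one channel's total intensity lies in voxels where the other channel is above threshold. The two have different denominators, so they can differ greatly when one protein is widespread and the other is confined to a small organelle. Acyl carrier protein marks just the apicoplast, while your enzyme occupies both that and the much larger cytoplasm.

The overlap would be inflated if the antibodies bound one another and carried enzyme-channel signal to the marker. However, chicken IgY and rabbit IgG are antigenically very different, neither primary was raised against immunoglobulin, and both secondaries come from goat, so they have little reason to recognise each other. With blocking and four washes, I wouldn't expect that to matter. Sequential acquisition also keeps bleed-through low.

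So the fraction of enzyme signal overlapping the marker should be low, **roughly 0.1**, and the fraction of marker signal overlapping the enzyme should be high, **probably 0.9 or above**. Only a tenth of the enzyme is in the apicoplast, but practically every part of the apicoplast contains enzyme. The first value may come out somewhat higher because the organelle is near the resolution limit and its blurred outline takes in some neighbouring cytoplasm. Use the same thresholding rule for all three cultures and report both values, since that strong asymmetry is just what your proposed distribution predicts.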